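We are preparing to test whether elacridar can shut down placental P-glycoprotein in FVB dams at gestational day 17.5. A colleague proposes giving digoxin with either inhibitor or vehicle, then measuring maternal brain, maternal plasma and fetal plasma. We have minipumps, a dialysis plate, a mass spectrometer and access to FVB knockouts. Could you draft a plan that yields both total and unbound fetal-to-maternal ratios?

The most important change is to make paclitaxel your probe. In FVB mice at this stage, genetic loss of P-glycoprotein has almost no effect on digoxin's fetal ratio, alongside a brain ratio about forty times normal. Even perfect inhibition could therefore look like a failure at the placenta. Paclitaxel's fetal ratio is seven to eight times higher without the pump on day 17.5.

1. Set up vehicle-treated wild types, elacridar-treated wild types and knockouts. Breed the last group from knockouts on both sides, since fetal genes determine the placental barrier. This group shows what complete shutdown looks like.

2. Schedule every collection for day 17.5. A mismatch in age alters both plasma binding and the expected signal.

3. On day 15.5, start a 48-hour subcutaneous infusion at 1.0 µL/h, using Taxol diluted with water to 3.51 mM paclitaxel. Arrange inhibitor dosing to cover the infusion.

4. Collect maternal and fetal plasma, and divide the fetal concentration by the maternal one. Make sure that you can quantify 0.2 ng/mL, as vehicle-group fetuses will have only a few percent of maternal levels.

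5. Load maternal and fetal plasma into separate dialysis wells, each with 100 µL at 26 nM paclitaxel facing 350 µL of phosphate-buffered saline. After 12 hours at 37°C, divide buffer by plasma concentration to get each free fraction.

6. Calculate unbound ratio = total ratio × fetal free fraction ÷ maternal free fraction. Expect estimates under one even in knockouts, so don't interpret that as leftover pump activity.

Paclitaxel's ability to reveal incomplete blockade has not been established, so a flat result would not exclude some inhibition. Judge elacridar by how closely it brings the paclitaxel ratio to that of your age-matched knockouts.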